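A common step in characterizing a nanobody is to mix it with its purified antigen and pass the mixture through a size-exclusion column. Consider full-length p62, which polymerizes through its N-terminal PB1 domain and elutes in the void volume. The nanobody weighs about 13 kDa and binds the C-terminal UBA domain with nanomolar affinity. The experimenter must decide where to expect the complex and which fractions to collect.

Collect everything from the void through the free-nanobody peak, because the complex may elute much later than p62 alone. A UBA nanobody can disrupt oligomers despite an intact PB1 domain, and the lost assembly outweighs the added mass. Run the assembly-defective K7A/D69A mutant as a marker, titrate nanobody to excess over p62 subunits, and check gels for full-length p62 at or slightly before the mutant's position. A degrader built from a disruptive binder may clear only densely clustered targets. The evidence concerns one nanobody, so test each binder, however distant its epitope.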